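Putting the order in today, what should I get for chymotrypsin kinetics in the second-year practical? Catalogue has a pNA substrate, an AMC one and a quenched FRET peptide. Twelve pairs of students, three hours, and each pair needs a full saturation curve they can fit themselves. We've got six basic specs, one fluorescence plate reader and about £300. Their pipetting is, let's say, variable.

Get the pNA substrate. Two pairs can comfortably share each spec, whereas either fluorescent substrate leaves twelve pairs queuing for one reader. Millilitre volumes also forgive shaky pipetting, and students can convert slopes straight to rates using an extinction coefficient of about 8,800 per molar per centimetre at 410 nm.

Check that it's the standard succinylated tetrapeptide for chymotrypsin, as the single-residue versions are much slower and hard to saturate. Order 50 mg, a small bottle of bovine alpha-chymotrypsin and about 200 semi-micro cuvettes, provided they suit your specs. The class will use roughly 15 mg, leaving plenty for repeats. That should be near or under budget, but price the substrate first and drop to 25 mg if necessary.

Use 100 mM Tris pH 7.8 with 10 mM calcium chloride at room temperature. Expect a Km of roughly 50 to 100 µM, so try 15, 30, 60, 120, 250 and 500 µM in duplicate, plus a no-enzyme blank. Make a 20 mM stock in DMSO and prepare the dilutions for them, keeping DMSO at 2.5% throughout. Students then just add 100 µL enzyme to 900 µL substrate, invert and read every ten seconds for a minute. Each pair needs about forty minutes on the spec, leaving time for fitting.

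Do a trial run beforehand, starting near 3 nM enzyme and adjusting until the top concentration gives 0.05 to 0.1 absorbance units per minute. Much faster, and the lowest concentrations curve before students get a slope. Keep the enzyme on ice in 1 mM HCl to limit self-digestion, and dilute one batch for everyone on the day. Save your trial data for any pair whose curve is beyond rescue.

AMC is the better choice only if the pNA turns out to be a single-residue version and the AMC a tetrapeptide. In that case, have a demonstrator start and read shared plates. The FRET peptide adds cost without helping here.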